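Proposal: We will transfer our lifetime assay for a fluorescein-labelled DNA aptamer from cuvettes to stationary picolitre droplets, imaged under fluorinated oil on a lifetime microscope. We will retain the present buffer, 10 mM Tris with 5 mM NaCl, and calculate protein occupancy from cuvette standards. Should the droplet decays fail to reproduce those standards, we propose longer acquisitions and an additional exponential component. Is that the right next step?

Review: The fallback treats disagreement as a problem of measurement, yet miniaturising also changes what the sample touches. As volume falls, the boundary gains influence, and a solution that was adequate in bulk may allow it to perturb the molecules. More photons would only describe the perturbed state more precisely.

Here the aptamer will sit close to oil in very little salt. A related system gives grounds for suspicion: in perfluorodecalin/perfluorooctanol droplets, low salt distorts a labelled DNA hairpin's decay, although salt leaves its cuvette decay unchanged. The interface is the probable source. Whether your aptamer responds similarly, and in which direction, is unknown, but an extra exponential could turn such an artefact into an apparent binding state.

Try salt first, since raising it removes the hairpin's distortion. Better still, begin at 150 mM NaCl in all aqueous solutions. Confirm that the protein still binds, then record free and bound aptamer in both formats in that buffer. If the remedy transfers, their lifetimes and amplitudes should agree without an added component. If they don't, titrate upward in both. Should that fail, or binding require low salt, try a better-passivating surfactant and validate again.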